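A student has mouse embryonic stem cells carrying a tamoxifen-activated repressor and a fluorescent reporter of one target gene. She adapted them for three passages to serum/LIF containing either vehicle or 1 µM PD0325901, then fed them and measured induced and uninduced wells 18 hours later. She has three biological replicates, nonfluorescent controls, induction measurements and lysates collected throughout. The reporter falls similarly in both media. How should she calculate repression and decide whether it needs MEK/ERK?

A fluorescence reading is the sum of cellular background and reporter signal, and the medium can change that signal before any repressor is activated. The calculation must remove both influences.

1. Let B be background and S the uninduced reporter signal in a given medium. The uninduced median is U = B + S.

2. Suppose induction removes a fraction R of that signal. The induced median is I = B + S(1 − R).

3. Estimate B from the nonfluorescent cells, subtract it, and divide. This gives (I − B)/(U − B) = 1 − R, in which the medium's baseline has cancelled.

4. Rearrange to obtain R = 1 − (I − B)/(U − B). Calculate this for each replicate in each medium, and report the mean and spread.

5. If repression requires ERK, R should approach zero when ERK stays inactive. A surviving response is therefore informative only when inhibition lasts for the whole assay.

6. Ask whether the medium meets that condition. In 2i it can fail, because CHIR99021 restores phosphorylated ERK from about eight hours after feeding despite PD0325901. This is the likely reason that Nanog autorepression survives in 2i although PD0325901 alone abolishes it. The student's cultures contain no CHIR99021. PD0325901 alone in serum/LIF normally holds suppression for 24 hours, which covers her 18, so her ordinary comparison of drug and vehicle is the right one.

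7. Complete the routine controls. She should confirm adequate induction in both media and blot her lysates for phosphorylated and total ERK. Findings on these inhibitors' time courses vary among laboratories, and the blot establishes what happens in her line.

With those controls satisfied, similar and substantial values of R mean what they appear to mean. She can conclude that repression of this target does not require MEK/ERK under her conditions, using the experiment she already has.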